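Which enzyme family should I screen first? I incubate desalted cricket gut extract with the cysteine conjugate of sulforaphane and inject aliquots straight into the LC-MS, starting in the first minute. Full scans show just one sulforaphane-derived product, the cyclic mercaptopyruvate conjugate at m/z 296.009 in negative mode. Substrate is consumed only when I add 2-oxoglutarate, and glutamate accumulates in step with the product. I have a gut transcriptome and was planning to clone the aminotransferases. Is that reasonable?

Yes, go ahead with the aminotransferases.

This product can mislead when it is the only evidence for transamination, especially after solid-phase extraction or preparative HPLC. During such handling it can form spontaneously from a 4-amino analogue, 0.984 Da lighter, which still holds the cysteine nitrogen. That precursor would suggest an enzyme that oxidizes the amino group.

Your reaction, however, requires 2-oxoglutarate and makes glutamate in step with the product. The nitrogen is leaving for a keto acid acceptor, which is what transamination means. Consistent with that, your early, direct injections show no product at m/z 295.025, and there was no purification in which to lose it. The usual reading holds.

Pick the aminotransferases that are well expressed in the gut and produce them recombinantly. Assay each with the conjugate, pyridoxal phosphate and 2-oxoglutarate, following both the cyclic product and glutamate over time. Include an empty-vector preparation, boiled enzyme and a reaction without acceptor as controls. Then measure kinetics for the active candidates and knock them down to see which matter in the cricket.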